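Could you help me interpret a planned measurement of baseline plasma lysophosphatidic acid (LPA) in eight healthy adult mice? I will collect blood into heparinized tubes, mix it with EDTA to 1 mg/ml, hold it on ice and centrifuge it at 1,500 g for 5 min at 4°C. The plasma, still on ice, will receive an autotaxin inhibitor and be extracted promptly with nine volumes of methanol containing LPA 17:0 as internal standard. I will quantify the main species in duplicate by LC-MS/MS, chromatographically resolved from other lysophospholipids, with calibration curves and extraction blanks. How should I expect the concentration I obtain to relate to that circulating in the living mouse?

I picture myself as an LPA molecule riding on albumin. In the mouse, autotaxin continually makes molecules like me, while the liver and cell-surface phosphatases remove us within minutes. Once I am drawn into the tube, the liver is gone, but autotaxin and its plentiful substrate come along. If I sat there warm, our numbers could multiply within half an hour. Instead, EDTA binds the metal ions that support autotaxin, and within a minute or two this small sample is cold. Cooling also slows the blood-cell phosphatases that would destroy me, so both production and loss become slow.

Next I spend five minutes in the centrifuge, which leaves some platelets beside me. Could they swell our numbers? Against a baseline of tens of nanomolar, they would need to add roughly 10 nM to matter. But platelets hold little ready-made LPA. When activated, they mainly help supply lysophospholipid precursors, which autotaxin must still convert. Here heparin restrains thrombin, EDTA removes the calcium needed for aggregation, and autotaxin is suppressed. Even if chilling perturbs the remaining platelets, I see no effective route to that much new LPA.

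After the transfer, I am away from most cells, and the inhibitor blocks the remaining autotaxin activity. Minutes later, methanol precipitates the enzymes and frees me from albumin, with LPA 17:0 tracking my recovery. In the ion source, lysophosphatidylcholine could fragment and impersonate me, but it leaves the column at a different time.

I would therefore expect the measured concentration to closely approximate what was circulating at the moment of sampling, for the species quantified. Their sum will probably be in the tens of nanomolar, and I would apply no correction for platelets or handling.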